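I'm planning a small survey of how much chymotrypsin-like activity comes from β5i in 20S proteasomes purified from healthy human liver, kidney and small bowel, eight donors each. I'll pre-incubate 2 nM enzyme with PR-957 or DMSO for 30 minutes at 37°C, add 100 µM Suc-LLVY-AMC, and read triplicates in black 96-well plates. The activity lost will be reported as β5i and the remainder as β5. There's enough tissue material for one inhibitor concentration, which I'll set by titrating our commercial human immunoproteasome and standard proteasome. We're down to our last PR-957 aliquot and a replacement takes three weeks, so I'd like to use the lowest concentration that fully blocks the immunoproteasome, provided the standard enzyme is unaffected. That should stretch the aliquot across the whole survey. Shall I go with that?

Let's start with whether the subtraction is sound. PR-957 binds covalently, so adding substrate won't reverse the block, and a fixed 30 minutes at 37°C makes exposure comparable. DMSO can alter proteasome activity, but we have it in both arms. Other chymotrypsin-like proteases would inflate the remainder, though purification should make them minor. The enzyme itself consumes little inhibitor, since 2 nM particles carry only 4 nM β5-type sites. The plate and dilution tubes can adsorb a hydrophobic peptide, but titrating under the survey conditions takes care of most of that.

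What the titration can't cover is any difference between our standards and our samples. The commercial enzymes represent the two extremes, whereas liver, kidney and small bowel also contain substantial amounts of intermediate proteasomes, in which β5i sits alongside standard β1, β2 or both. We don't know that β5i reacts equally fast in those particles, or that co-purified proteins leave as much inhibitor free. The lowest fully blocking concentration has, by definition, no margin for either. Any β5i that escaped would be reported as β5, and because composition varies between organs, that error could look like a tissue difference. Triplicates wouldn't reveal it, and we have no material for a second concentration.

Going higher risks inhibiting β5, but that is the boundary we can check on the standard enzyme. So what does the low dose actually save? We have 24 samples in triplicate, or 72 treated wells. Assuming 100 µl each and an illustrative 300 nM, we need about 2.2 nmol, or roughly 1.3 µg. Even 10 µl of a typical 10 mM stock holds 100 nmol. Unless our aliquot is exceptionally small or dilute, it will cover both the titration and the survey.

I'm confident that the saving isn't worth the lost margin, although incomplete block in the tissue enzymes is only a risk. Let's run the titration as planned, then use the highest concentration that still leaves the standard proteasome unaffected while fully blocking the immunoproteasome.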